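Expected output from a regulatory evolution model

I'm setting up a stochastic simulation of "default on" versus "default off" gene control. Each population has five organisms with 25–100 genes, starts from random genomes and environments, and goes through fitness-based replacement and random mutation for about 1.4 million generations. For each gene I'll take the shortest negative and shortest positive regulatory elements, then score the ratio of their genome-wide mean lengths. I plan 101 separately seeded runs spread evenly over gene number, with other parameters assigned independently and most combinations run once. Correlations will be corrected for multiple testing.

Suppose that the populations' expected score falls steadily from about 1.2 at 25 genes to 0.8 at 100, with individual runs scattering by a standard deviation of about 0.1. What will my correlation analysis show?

Let's put the signal and the noise on the same scale. Our expected score falls by 0.4 across evenly spread gene numbers. If the decline is roughly linear, its standard deviation across runs is 0.4 divided by the square root of 12, or about 0.115. Against that we have scatter of 0.1.

With only five organisms, drift will be strong, so we should ask whether chance histories could swamp the trend. But the effects of drift and random starting genomes are already in that 0.1. Separate seeds make the runs independent, and assigning the other parameters independently prevents them from systematically tracking gene number. Running most combinations once is fine because all 101 runs inform the slope. We would need scatter of roughly 0.35 to 0.4, several times what is specified, to make detection marginal after a modest multiple-testing correction.

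Combining signal and noise gives a total standard deviation of about 0.153. Our expected correlation is then minus 0.115 divided by 0.153, or roughly −0.76, with a t statistic near −11.5 on 99 degrees of freedom.

So we should see a strong negative correlation between gene number and score, usually between about −0.67 and −0.83, with a p-value far below any realistic corrected threshold. Gene number will explain roughly 57% of the variance. The fitted line should fall by about 0.0053 per gene and cross one near 62 genes, with the shortest negative elements averaging longer than the positive ones in small genomes and shorter in large ones.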